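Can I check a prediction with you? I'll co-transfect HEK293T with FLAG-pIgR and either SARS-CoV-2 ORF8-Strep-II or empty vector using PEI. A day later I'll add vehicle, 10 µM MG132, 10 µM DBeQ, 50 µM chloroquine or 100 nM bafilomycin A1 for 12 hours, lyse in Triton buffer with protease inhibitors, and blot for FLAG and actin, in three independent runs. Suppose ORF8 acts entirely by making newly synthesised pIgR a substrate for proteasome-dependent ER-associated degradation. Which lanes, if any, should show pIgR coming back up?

In ER-associated degradation, p97 pulls the substrate out of the membrane and the proteasome destroys it. DBeQ inhibits the first step and MG132 the second, while chloroquine and bafilomycin block lysosomal acidification. Could a lane stay low simply because its drug wasn't working? That's unlikely, since these are ordinary working doses for HEK293T, and 12 hours allows plenty of new pIgR to accumulate.

So I'd expect pIgR to come back up in the ORF8 lanes with MG132 and DBeQ, though perhaps not completely. Chloroquine and bafilomycin should leave the ORF8-dependent deficit in place. Read each lane against the empty-vector lane given the same drug, normalised to actin.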